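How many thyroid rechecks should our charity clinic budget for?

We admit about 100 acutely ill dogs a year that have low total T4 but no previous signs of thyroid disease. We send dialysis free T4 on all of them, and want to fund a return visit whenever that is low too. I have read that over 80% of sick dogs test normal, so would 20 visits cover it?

Best answer: Get your laboratory's rate specifically for sick euthyroid dogs with low total T4, and budget from that. Your 80% is inflated by dogs with normal total T4. In patients like yours, anything from about 40% to almost all may test normal, so you could need a handful of visits or around 60.

The evidence is thin and inconsistent, nobody knows why, and measurement conditions matter greatly, so check against your first few months' results. Book visits after recovery, two to four weeks after discharge, since low free T4 while ill does not prove hypothyroidism.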